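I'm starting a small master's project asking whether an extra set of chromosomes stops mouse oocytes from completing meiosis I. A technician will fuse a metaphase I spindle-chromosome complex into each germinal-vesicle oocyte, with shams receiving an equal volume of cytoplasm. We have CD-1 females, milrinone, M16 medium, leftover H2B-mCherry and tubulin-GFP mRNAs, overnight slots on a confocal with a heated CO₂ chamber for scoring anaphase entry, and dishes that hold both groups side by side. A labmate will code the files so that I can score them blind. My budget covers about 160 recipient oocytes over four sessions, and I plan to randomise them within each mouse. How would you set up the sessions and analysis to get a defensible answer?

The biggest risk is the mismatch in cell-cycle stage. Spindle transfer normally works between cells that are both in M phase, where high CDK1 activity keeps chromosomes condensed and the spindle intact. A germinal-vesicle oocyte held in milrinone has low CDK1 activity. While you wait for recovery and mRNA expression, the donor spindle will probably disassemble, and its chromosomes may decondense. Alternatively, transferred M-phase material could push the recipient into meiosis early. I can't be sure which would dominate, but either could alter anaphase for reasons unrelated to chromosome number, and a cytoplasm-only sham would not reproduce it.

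Your conclusion must therefore concern adding a metaphase complex at this stage, rather than chromosome number alone.

Would a cell already coping with that mismatch tolerate a night on the confocal as well as a sham does? Nothing here guarantees it. If transfer makes oocytes more vulnerable to light or chamber conditions, shams could divide normally while their neighbours arrest only because they are being filmed. Randomising and blinding would leave that bias intact, so you need to see what transferred oocytes do away from the microscope.

I would keep the germinal-vesicle recipients and divide each session's 20 transfers and 20 shams equally between confocal and incubator, with identical mRNAs, medium and timing. About 18 hours after washout, score coded oocytes for polar bodies and check segregation on spreads. Compare the transfer deficit between settings, stratifying by mouse and giving confidence intervals. With at most 40 per group, only large differences will show. Claim that transfer impairs division only if the unfilmed comparison supports it.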